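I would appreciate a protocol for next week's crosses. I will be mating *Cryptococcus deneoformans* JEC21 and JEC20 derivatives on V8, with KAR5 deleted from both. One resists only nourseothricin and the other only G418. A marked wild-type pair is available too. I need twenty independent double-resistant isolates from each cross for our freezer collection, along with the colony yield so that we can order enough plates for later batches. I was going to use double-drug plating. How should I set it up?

Double-drug plating is the right choice. Counts from this mutant cross mislead when they are read as cell fusion, because colonies fall while tube-joined cells fuse about normally. A claim about fusion would need fluorescent mixing scored in joined pairs. You want isolates that grow on both drugs and their yield, which is exactly what the plates give you.

1. Grow all four parents fresh, wash them, and adjust them to the same cell density, so that the crosses start alike.
2. Mix each pair in equal numbers and spot equal volumes on V8. Prepare more than twenty separate patches per cross, since colonies from one patch could be siblings. Spot each parent alone as well.
3. Incubate everything together in the dark at room temperature for your usual mating period. Record the time so that later batches can match it.
4. Scrape each patch into a fixed volume of sterile water and suspend it thoroughly.
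5. Spread several dilutions on medium containing nourseothricin and G418. Expect the mutant to give about a third of the wild-type yield, and plate roughly three times as much of it. Plate the unmixed parents on the same medium, where they should not grow.
6. Spread a more dilute sample on drug-free medium to measure total colony-forming units.
7. Count plates with well-separated colonies. Yield per patch equals colonies × dilution factor × suspension volume ÷ volume plated. To compare batches, divide this by the total colony-forming units per patch.
8. Pick one colony from each of twenty patches per cross, restreak on both drugs, and freeze those that grow cleanly. Use the spare patches to replace any failures.

Record the figure as double-resistant colony yield, and size your next plate order from the mutant's value.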